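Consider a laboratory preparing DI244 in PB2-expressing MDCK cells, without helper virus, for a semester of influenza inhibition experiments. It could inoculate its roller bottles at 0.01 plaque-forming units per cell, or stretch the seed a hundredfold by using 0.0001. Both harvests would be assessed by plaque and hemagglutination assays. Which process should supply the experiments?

The customary choice is the cheaper process if titers match, but titers miss potency. Production at 0.0001 gives normal titers with much less defective RNA and over tenfold weaker suppression, possibly because particles lacking the defective segment multiply.

Produce at 0.01 and measure interference. Treat non-complementing cells with 125 μL of batch per million cells, alongside medium-only controls. Challenge with standard virus at multiplicity 0.01, because a heavy challenge obscures differences. Count virus released at 24 hours by plaque assay on non-complementing cells, and select the batch that lowers it most.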